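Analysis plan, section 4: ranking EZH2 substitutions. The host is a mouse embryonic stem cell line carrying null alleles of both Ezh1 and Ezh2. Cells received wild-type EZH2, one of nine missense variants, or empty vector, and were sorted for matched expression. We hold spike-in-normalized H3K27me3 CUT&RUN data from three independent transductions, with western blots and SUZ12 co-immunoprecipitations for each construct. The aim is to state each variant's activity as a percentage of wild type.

The host lacks Ezh1 as well as Ezh2, and that settles the choice of baseline. In cells lacking only EZH2, EZH1 protein can rise and then fall again when active or inactive EZH2 is restored. Empty-vector cells may then carry methylation that the rescued cells lack, so zero should be set with a catalytically dead rescue. Our cells have no EZH1 in any arm, and empty vector will therefore define 0%.

For each sample, S will be the normalized signal summed over a fixed set of Polycomb target regions. Within each transduction, we will calculate:

Activity (%) = 100 × (S_variant − S_empty)/(S_WT − S_empty).

We will report the three replicate values and their mean. Expression and SUZ12 binding will appear beside each score, and variants that are unstable or fail to assemble will be flagged, because their low signal cannot be assigned to catalysis. Scores near zero will be described as loss of cellular activity, without assuming damage to the active site. No additional rescue arm is required.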